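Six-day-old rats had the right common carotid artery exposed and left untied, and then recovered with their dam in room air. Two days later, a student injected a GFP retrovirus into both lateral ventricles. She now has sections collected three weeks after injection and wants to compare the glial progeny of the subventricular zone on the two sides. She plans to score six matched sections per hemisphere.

**When would equal sampling leave one side short of cells?**

This happens when virus is injected shortly after unilateral hypoxia-ischemia, probably because the insult kills the dividing progenitors that the virus would infect.

**Does that apply to these pups?**

It does not. The artery stayed open and the pups breathed room air, so both sides should have had similar numbers of infectable cells.

**How should she proceed?**

She should score her six sections per side, count and classify the GFP cells, and compare hemispheres within each animal. Neither side needs extra tissue.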